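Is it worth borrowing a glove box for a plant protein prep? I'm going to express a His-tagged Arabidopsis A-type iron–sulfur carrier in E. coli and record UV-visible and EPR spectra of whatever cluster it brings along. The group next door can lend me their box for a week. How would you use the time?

Most people would do everything inside, but mouse His-ISCA1 can precipitate anaerobically and purifies loaded in air. Could yours behave similarly? My guess is that it might, though ISCA2 purifies well anaerobically and labs get differing ISCA1 results.

Purify half a pellet each way under matched conditions. Compare spectra first, because air can alter clusters that remain bound. If only air works, confirm the cluster type independently. If the spectra match, take the better recovery of soluble, loaded protein, and if they differ, purify inside. Then choose your EPR sample atmosphere separately.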